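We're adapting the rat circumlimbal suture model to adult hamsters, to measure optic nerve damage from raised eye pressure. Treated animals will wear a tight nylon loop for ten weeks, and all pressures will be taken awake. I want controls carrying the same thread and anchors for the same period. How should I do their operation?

Anaesthetic effects on pressure are the usual concern, but awake readings dispose of that. What matters more is that your controls keep the hardware, because a baseline with activity of its own makes a treatment look feeble. Antiviral coatings can seem useless beside bare steel, which itself reduces recovery of some viruses during long wet contact.

Your retained thread could be similarly active, damaging control nerves and making you underestimate the injury. In rats, even a flat loop that admits forceps and gives normal postoperative readings can produce lasting hypertension within three to five weeks, adults included. Whether hamsters respond this way needs checking.

Tie the controls very loosely, with visible gaps between thread and conjunctiva after the last throw, and redo any that lie flat. Photograph pilot eyes and follow them for at least five weeks. In both pilot and experiment, take weekly pressures and apply a preset rule, such as 80% of readings below a limit based on unoperated hamsters.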